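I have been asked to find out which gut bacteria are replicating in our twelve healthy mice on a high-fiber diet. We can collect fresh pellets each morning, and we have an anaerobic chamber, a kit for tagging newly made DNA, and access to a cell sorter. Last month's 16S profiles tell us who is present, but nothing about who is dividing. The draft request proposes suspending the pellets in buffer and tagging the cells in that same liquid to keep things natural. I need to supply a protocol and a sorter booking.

The medium matters most. Tenfold-diluted fecal supernatant sounds natural, but it gives essentially no EdU labeling in three hours, probably because it cannot support replication. Longer sorting won't rescue that. Mixing it 1:1 with reduced brain heart infusion (BHI) broth labels about as well as pure broth. That evidence is limited to healthy mice in one laboratory, so I'll pilot it.

Working anaerobically until fixation, I will do the following.

1. Disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. Remove debris at 700 × g for one minute. Pellet cells at 6,000 × g for three minutes and keep the supernatant.
3. Mix the supernatant 1:1 with autoclaved, reduced BHI containing hemin.
4. Wash and resuspend the cells in reduced PBS, then dilute them 1:10 into the mixture.
5. Incubate with 20 µM EdU for three hours at 37°C, alongside no-EdU and pure-broth controls. A shorter pulse weakens labeling, and extra EdU adds little.
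6. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green.

My labeled fraction is positives divided by all DNA-stained cells, minus that fraction in the clicked no-EdU control. If only pure broth labels, I'll suspect the medium. Cohorts vary, so the booking waits for this measurement: time = target cells ÷ (labeled fraction × event rate × recovery).

I'll sequence the starting community, incubated community, sorted positives and sheath fluid. Enrichment must be judged against the incubated community, since handling shifts composition and loses rare taxa.

My report will describe replication potential in this medium, which favors abundant, fast growers and may differ from replication in the gut. Some bacteria, including Bacteroides and Akkermansia, can grow without labeling, so I'll check that a taxon can label before interpreting its absence.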